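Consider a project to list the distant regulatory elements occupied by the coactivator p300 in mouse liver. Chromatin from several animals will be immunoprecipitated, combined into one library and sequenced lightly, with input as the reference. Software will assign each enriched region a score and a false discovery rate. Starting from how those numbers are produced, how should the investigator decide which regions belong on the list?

The essential step is to retest distal peaks of equal score inside and outside accessible chromatin. The reason follows from what a peak is.

A ChIP library contains fragments recovered through real binding, together with background. The caller finds windows with more reads than input would predict, and its FDR depends on how well it describes that background. It cannot tell from one pooled library whether a pileup would recur.

Real binding carries a second expectation. A protein that favors open chromatin should mostly appear where an independent assay finds the DNA accessible, whereas a spurious pileup need not. For ETS1 in Jurkat cells, around a quarter of calls below 1% FDR lie outside a primary T cell DNase map. They are nearly all distal, largely fail qPCR, and are probably mostly false. Whether liver p300 behaves likewise needs checking.

Outside peaks could also just be the weakest calls. A fair comparison must therefore hold both position and score steady, which gives the procedure.

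1. Obtain a mouse liver DNase map. Call a peak inside if its best window, about 250 bp, directly overlaps a sensitive region.
2. Before deleting anything, compare scores for distal inside and distal outside peaks.
3. Select about ten distal outside peaks across their score range, and pair each with a distal inside peak of similar score.
4. Measure these sites and two negative regions by qPCR in two fresh ChIPs.
5. Normalize to input and calculate E = mean site signal / mean negative region signal. A site passes when E is at least 2.

Each outcome implies an action. Passing that rises with score in both groups, or general failure in both, calls for a tighter cutoff. Frequent outside passes regardless of score mean the map would discard real binding, so replace it or only annotate with it. Passes confined to the inside group mean accessibility supplies information that score lacks, so list only the overlapping peaks.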